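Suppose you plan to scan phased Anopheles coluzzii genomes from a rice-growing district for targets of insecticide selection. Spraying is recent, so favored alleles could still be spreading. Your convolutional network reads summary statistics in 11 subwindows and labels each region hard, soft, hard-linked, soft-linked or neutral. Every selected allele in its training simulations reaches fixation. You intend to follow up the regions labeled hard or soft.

**1. Which real targets could your list omit?**

It could omit hard sweeps still in progress. In simulated mosquito populations, a network trained this way misses about four in five, even when they are perfectly centered. Most are called linked and few are called soft, so your filter would discard them.

**2. How would you find out whether your network does this?**

Labs have had mixed results, so measure it directly. Under the district population's inferred history, simulate a few hundred centered hard sweeps at each final frequency of 0.3, 0.6 and 0.9. Classify them alongside completed sweeps and neutral windows, and count the labels.

**3. What should you do if many come back linked, neutral or soft?**

Add partial hard, partial soft and a linked class for each. Retrain with 2,000 simulations per class, drawing final partial-sweep frequencies from 0.20 to 0.99. This can recover most partial hard sweeps. Scan the district with the new network if held-out detection rises while false positives and accuracy on the original classes barely change.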